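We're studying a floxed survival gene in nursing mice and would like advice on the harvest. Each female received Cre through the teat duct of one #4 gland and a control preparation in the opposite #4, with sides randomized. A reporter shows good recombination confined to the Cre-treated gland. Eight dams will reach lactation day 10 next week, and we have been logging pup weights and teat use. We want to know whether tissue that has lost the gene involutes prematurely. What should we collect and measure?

Most people would start by taking the two #4 glands and comparing them, and here that is correct.

Relying on #4 causes trouble when a dam raises small pups and any of her glands could be responsible, as in a whole-body mutant. The pairs can regress independently, so normal markers in #4 cannot exclude involution in thoracic #3. You deleted the gene in a single #4 gland, and you are asking about that tissue. Its matched control is on the other side, so there is no need to add #3 as a primary sample.

1. Continue the suckling log until harvest and note any pup deaths. Confirm that both injected teats are in use, since a damaged or abandoned teat causes local involution regardless of genotype.
2. Expose and photograph both #4 glands, then remove and weigh them separately. Keep them even if they look small.
3. Divide each gland between fixation and snap-freezing, using matching regions on both sides. Remove the lymph node from any portion you freeze.
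4. Confirm recombination on sections. If it is patchy, score reporter-positive and reporter-negative areas separately.
5. Measure alveolar abundance and nuclei per area, and assay pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, blind to treatment.
6. Subtract the control value from the Cre value for each dam, and analyze those eight paired differences. Extra microscope fields do not add replicates.

Conclude that the treated gland is involuting if it has lost alveoli and shows higher pSTAT3, more cell death and lower pSTAT5 than its partner. Persistent β-casein does not overturn that finding. If alveoli are sparse and you gave Cre before they formed, examine treated glands in late pregnancy to separate regression from poor development.

State the conclusion for the treated gland. Pup weights may well be normal, because nine other glands are available to feed the litter.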